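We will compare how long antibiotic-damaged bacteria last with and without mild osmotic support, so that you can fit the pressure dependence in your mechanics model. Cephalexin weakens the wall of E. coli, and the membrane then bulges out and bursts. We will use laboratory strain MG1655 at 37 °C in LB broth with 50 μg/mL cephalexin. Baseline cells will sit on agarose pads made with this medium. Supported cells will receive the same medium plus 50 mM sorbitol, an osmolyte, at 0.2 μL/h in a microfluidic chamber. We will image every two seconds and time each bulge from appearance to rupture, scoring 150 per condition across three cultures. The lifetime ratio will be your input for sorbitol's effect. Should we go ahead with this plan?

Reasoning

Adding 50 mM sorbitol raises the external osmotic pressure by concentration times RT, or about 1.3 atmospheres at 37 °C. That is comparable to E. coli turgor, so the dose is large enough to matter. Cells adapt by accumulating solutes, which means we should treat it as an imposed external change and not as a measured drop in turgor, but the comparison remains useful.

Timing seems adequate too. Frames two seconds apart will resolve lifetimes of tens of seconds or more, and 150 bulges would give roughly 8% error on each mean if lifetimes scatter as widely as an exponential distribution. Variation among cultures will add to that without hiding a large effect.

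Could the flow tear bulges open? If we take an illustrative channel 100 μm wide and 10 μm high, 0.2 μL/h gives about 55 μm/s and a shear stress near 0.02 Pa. So little stress should not tear a membrane, yet that does not make a perfused bulge equivalent to one resting on a pad. Since we change the platform and the sorbitol together, we could not tell their contributions apart.

It took experiments to find the likely direction, because these numbers give no hint of it. Mild flow tends to prolong their measured lives. It can carry a bulge off its cell, ending the growth that leads to rupture and leaving a persistent vesicle. This is thinly documented, and other platform differences may contribute, but it would make sorbitol look more protective than it is. We can check by looking for a gap and stalled growth in long-lived bulges.

Let's replace the pad baseline with sorbitol-free medium in the same chamber at the same flow. We should tally detached bulges as a separate outcome and censor any that wash out of view. I am sure the original design cannot isolate sorbitol, and moderately confident that it would exaggerate the benefit.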